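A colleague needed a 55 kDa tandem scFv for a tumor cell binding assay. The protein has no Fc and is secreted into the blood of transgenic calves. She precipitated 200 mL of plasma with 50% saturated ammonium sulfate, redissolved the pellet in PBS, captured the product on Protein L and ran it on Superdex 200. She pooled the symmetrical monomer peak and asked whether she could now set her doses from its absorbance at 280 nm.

Her precipitation and capture are sound, but absorbance may overstate the dose. Despite what binding charts suggest, Protein L eluates from bovine plasma can contain IgG, albumin–product complexes and a kappa-chain species of about 50 kDa. The kappa species coelutes with monomer, so symmetry does not establish purity.

She should pass the neutralized eluate, exchanged into PBS at pH 7.2, over Protein G and keep the flow-through. Most IgG binds, while her Fc-free product should pass. She should measure IgG by ELISA, calculate removal as 1 − (IgG mass after / IgG mass before), and check product recovery.

After size exclusion, about 500 ng of each fraction belongs on a silver-stained, nonreducing 8% gel, with reduced samples for comparison. Disulfide-linked kappa dimers should fall to about 25 kDa on reduction, while product stays near 55 kDa. Blots will distinguish product from albumin, which runs nearby when unreduced. Only then should she pool the cleanest monomer fractions, excluding the dimer shoulder. If kappa persists, antigen-negative cells will help reveal whether it disturbs her assay.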